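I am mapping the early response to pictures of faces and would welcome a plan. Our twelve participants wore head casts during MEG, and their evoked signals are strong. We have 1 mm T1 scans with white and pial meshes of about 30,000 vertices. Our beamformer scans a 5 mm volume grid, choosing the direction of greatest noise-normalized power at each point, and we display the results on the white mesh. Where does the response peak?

Most people would simply run that beamformer, and here they would be right. Mesh normals become a concern when they fix dipole directions. In that case white-to-pial vectors offer a detectable change of about 25°, whereas finer normals offer only about 10°. Your directions come from the recordings, and your mesh serves only for display.

Compute the grid lead fields, estimate and regularize the data covariance, and build the filters as planned. Apply them to the average, find the noise-normalized peak in your chosen time window, and display it on the existing mesh.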